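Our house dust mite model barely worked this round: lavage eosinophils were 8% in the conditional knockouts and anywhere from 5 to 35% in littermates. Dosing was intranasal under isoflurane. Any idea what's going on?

Uneven delivery to the lungs is my best bet. Littermates reaching 35% show that the extract can work, but with controls as low as 5% you can't yet interpret the knockouts.

1. Anaesthetic depth probably varied, since lightly anaesthetised mice swallow or sneeze out the dose. Dose one at a time once breathing is slow and regular, give 30 to 40 µl gradually, and hold the mouse upright for about 30 seconds.
2. Lavage or gating may be adding scatter. Check whether the low mice had poor recovery or bloody samples, and compare absolute counts. Gate eosinophils as Siglec-F positive and CD11c low to exclude alveolar macrophages.
3. The dose may be marginal, especially with a new lot. Check Der p 1 and endotoxin content and whether you calculated by protein or dry weight, then use well-mixed, single-use aliquots.
4. The mice may differ. Females often respond more strongly, so plot results by sex, cage and operator.

The quickest delivery check is to give Evans blue to two or three spare mice and compare lungs and stomach shortly afterwards. If it's patchy, switch to oropharyngeal aspiration.

Before committing more knockouts, pilot five controls with 10 µg of HDM protein on day 0 and days 7 to 11, lavaging on day 14. If they're consistent but low, try 25 µg or another lot.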